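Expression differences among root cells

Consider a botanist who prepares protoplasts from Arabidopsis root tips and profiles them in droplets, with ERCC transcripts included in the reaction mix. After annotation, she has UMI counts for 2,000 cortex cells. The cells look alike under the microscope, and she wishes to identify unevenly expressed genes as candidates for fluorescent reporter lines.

The appropriate reference is counting error. Once droplet totals are allowed for, technical variation in endogenous genes is close to Poisson. Spike-ins may scatter much more widely, so an overdispersed curve drawn through them can hide good candidates. A curve drawn through the plant genes treats some real variation as noise.

Discard the spike-in rows, and let N_i be the remaining total in cell i. For a gene with counts k_i in n cells, calculate, without logarithms:

M = Σk_i/ΣN_i

V = ΣN_i(k_i/N_i − M)²/(n − 1)

The technical expectation is V = M. Rank genes by V/M, and control false discoveries against ratios from repeated Poisson(N_i × M) draws. An abundant gene with mean count μ should also surpass about 1 + 0.01μ.

This model rests on few controls, and findings differ between laboratories. Verify that weakly expressed genes follow the identity line on logarithmic axes, ideally also running homogeneous root RNA. In cells, excess at higher expression should be left unfitted, although variable lysis may contribute to it.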